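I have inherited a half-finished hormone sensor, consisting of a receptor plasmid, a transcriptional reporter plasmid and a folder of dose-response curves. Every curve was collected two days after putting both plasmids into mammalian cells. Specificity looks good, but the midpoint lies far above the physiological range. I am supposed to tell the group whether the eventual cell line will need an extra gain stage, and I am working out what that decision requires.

I should integrate the receptor, select a pool for about ten days, and measure its EC50 before recommending anything. The reporter can still be transfected.

These old curves could understate sensitivity more than a hundredfold, probably because each cell received a different amount of plasmid. I cannot count on another DNA titration, since the unevenness would remain. Nor can I just divide the old EC50, because evidence across receptors is thin. I will run both formats together and propose extra gain only if stable cells cannot resolve physiological concentrations.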